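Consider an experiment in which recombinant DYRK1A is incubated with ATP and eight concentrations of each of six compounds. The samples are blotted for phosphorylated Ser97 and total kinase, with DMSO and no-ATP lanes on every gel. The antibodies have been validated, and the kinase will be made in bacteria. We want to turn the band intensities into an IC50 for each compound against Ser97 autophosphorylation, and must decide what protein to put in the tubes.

Use DYRK1A Y319E or Y319D expressed at 6 °C. This choice follows from how the band arises.

Write the signal as S = B + aN, where B is the starting signal, N is the uninhibited gain with ATP, and a is the remaining activity. The no-ATP lane gives B and the vehicle lane gives B + N, so:

a = (compound − no-ATP)/(vehicle − no-ATP).

We therefore need small B and large N. Ser97 is modified once, during folding, so ordinary preparations have large B. Phosphatase lowers B, but the mature protein cannot repeat the reaction, leaving N near zero. Cold-expressed wild type also has N near zero, apparently because cold suppresses a prerequisite, activation-loop tyrosine phosphorylation. An acidic residue at 319 mimics that step. Thus cold keeps B small and the mutation provides N. Acidic residues at Tyr321 cause aggregation, so leave it intact.

1. Express the mutant, with N-terminal GST and C-terminal Twin-Strep tags, from a cold-shock vector in E. coli using 1 mM IPTG for 24 hours at 6 °C.
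2. Purify cold on Strep-Tactin and then glutathione resin. Leave it on the beads without phosphatase.
3. Suspend 0.5 pmol in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
4. At 37 °C, add compound (1% DMSO) for 30 minutes, 0.1 mg/ml BSA for another 30, and 100 µM ATP for two hours.
5. Elute in SDS-urea, blot for p-Ser97, phosphotyrosine and total kinase, and fit a against concentration with a four-parameter logistic curve.

Check beforehand that only the mutant gains p-Ser97, while mutant and wild type phosphorylate a peptide similarly. Compare hits across the Ser97, tyrosine and peptide readouts. Because the mutant probably imitates the folding intermediate only partly, confirm them on wild type, adding compound before translation or induction.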